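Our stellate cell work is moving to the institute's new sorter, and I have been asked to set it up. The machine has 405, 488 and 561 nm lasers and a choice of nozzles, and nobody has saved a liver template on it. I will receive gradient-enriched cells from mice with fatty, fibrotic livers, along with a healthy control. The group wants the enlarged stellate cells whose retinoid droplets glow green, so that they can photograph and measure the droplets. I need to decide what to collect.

Above all, I must put an upper limit on side scatter and collect the middle band of the green-bright cells. Droplets scatter light, so the top band looks like the prize, but most of those cells come out opaque, glowing throughout and without separate droplets. Being green, they would pass a fluorescence purity check.

Channel numbers from the old sorter are useless here, so I will find the limit afresh.

I will fit the 100 µm nozzle and run at about 25 psi. Debris goes out on logarithmic forward and side scatter, followed by doublets. If I cannot find the cells, a SYTO16-stained aliquot will locate them.

Next I will plot green fluorescence (488 nm excitation, about 513/26 emission) logarithmically against linear side scatter, because a logarithmic scatter axis squeezes the bands together. I will ask whether this machine can read scatter from its 561 nm laser. That avoids any contribution from droplet fluorescence excited at 488 nm, although the size of the benefit is unmeasured. My green threshold belongs above both the healthy control and the dim population.

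Then I will test-sort the medium and high bands and score 100–200 cells from each, under phase contrast and green fluorescence, as intact, opaque or non-fluorescent. The intact fraction, f, is the number with fluorescence confined to distinct droplets divided by everything counted. My limit goes where opaque cells start to dominate, and I can try lowering it if too many remain. The supporting evidence is narrow, so these counts are my check that it holds on this instrument.

Even the medium band will probably be only about half intact. For N intact cells at a measured recovery r, I need at least N/(f × r) events, which means budgeting two to three times N before handling losses. I will recheck the collected cells and photograph visibly intact ones that day, since the opaque share grows in culture.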